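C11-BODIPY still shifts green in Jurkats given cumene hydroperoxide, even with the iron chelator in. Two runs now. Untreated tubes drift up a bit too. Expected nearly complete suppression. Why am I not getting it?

Most likely the chelator can only block part of this signal. Cumene hydroperoxide is a preformed peroxide, and heme proteins can break it down into radicals that oxidize the probe. Chelators do not remove heme iron, so nearly complete suppression is too much to expect, especially at high doses.

Chelation may also be incomplete. If you are using deferoxamine, it enters slowly, so give 100 µM for four to six hours and keep it present throughout. The untreated drift probably reflects probe oxidation from light, air and time in buffer. Load a fresh aliquot at 1 to 2 µM for 30 minutes, keep tubes dark, and stagger treatments so each is read after the same interval.

Next run, try 10, 30 and 100 µM peroxide for an hour, each alone, with chelator, and with 1 µM ferrostatin-1 or liproxstatin-1. Gate on live singlets, use the green to red ratio, and read untreated tubes first and last to measure the drift.

Alongside, run about 1 µM RSL3 for two to three hours with and without chelator. If that shift is suppressed, your chelator works and the peroxide is bypassing it, so use RSL3 as your iron-dependent control. If it persists, make fresh chelator or switch to the faster-entering 2,2′-bipyridyl at 100 µM.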